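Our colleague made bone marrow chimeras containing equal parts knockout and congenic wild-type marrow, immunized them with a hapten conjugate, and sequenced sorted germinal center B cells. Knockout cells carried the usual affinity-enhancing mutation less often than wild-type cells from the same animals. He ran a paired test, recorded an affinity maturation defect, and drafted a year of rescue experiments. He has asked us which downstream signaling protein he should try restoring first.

Before choosing a protein, establish that there is a defect to rescue. Knockout competitors could raise the mutation frequency in their wild-type neighbors, producing the same gap. Run knockout:reference and wild-type-littermate:reference chimeras together, matching reference marrow, ratio, dose and immunization. Estimate knockout minus littermate, then reference beside knockout minus reference beside littermate, with confidence intervals across mice. The first contrast measures the knockout's change, and the second measures its neighbors' change. Merely subtracting the control gap leaves these combined. If the neighbors account for most of the difference, rethink the rescue project.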